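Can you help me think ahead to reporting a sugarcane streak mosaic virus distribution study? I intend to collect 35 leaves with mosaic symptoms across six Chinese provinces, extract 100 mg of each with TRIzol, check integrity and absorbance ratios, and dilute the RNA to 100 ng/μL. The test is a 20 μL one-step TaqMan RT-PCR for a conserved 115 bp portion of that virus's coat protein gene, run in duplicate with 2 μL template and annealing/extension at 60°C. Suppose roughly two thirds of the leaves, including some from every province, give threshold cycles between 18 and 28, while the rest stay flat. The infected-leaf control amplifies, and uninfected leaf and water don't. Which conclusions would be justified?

The signal begins as viral RNA in 100 mg of leaf. TRIzol releases it from cells and particles, and some is left in fibrous debris, at the interphase or during precipitation. Host RNA is lost alongside it, so adjusting to 100 ng/μL largely compensates. Each reaction then receives 200 ng, and the target must be reverse transcribed, amplified and recognized by the probe.

Other RNA travels the same route, including that of sugarcane mosaic and sorghum mosaic viruses, which the uninfected control does not test. A false positive would nevertheless require both primers and the probe to bind well enough to give threshold cycles of 18 to 28. Those viruses belong to a different genus and have very divergent coat protein sequences, making this implausible. Trace carryover would usually appear much later, and the clean negative controls argue against general contamination.

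Target could instead be present but go unreported, through co-purified inhibitors or mismatches in a local variant. Integrity and absorbance checks do not exclude either. However, erasing even the weakest observed signal would require a delay of roughly ten cycles, or about a thousandfold loss. That is unlikely with clean, diluted RNA and a conserved target, and the absence of late positives also argues against widespread partial failure.

The justified conclusion is that sugarcane streak mosaic virus was detected in about two thirds of the sampled symptomatic leaves, roughly 23 of 35, and occurs in all six provinces. The remaining leaves should be reported as not detected, with other mosaic viruses a likely explanation for their symptoms. About six selected leaves per province cannot establish field prevalence or rank provinces, and detection does not exclude mixed infection or prove that this virus alone caused the mosaic.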